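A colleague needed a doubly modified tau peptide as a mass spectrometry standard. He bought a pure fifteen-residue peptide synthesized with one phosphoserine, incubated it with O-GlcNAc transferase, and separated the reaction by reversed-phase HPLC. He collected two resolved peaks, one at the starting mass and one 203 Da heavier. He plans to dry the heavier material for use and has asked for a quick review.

His procedure is sound. Having phosphate present first causes trouble with kinase-treated, full-length tau, where a mixture of phosphoforms probably conceals the small retention change from O-GlcNAc. That protein should be glycosylated and enriched before phosphorylation. His peptide, however, was synthesized as a single phosphoform, so there is no such mixture to blur the separation. The resolved peaks and the 203 Da difference show that the column has separated product from starting material. He should dry the heavier fraction, run his normal purity check and use it.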